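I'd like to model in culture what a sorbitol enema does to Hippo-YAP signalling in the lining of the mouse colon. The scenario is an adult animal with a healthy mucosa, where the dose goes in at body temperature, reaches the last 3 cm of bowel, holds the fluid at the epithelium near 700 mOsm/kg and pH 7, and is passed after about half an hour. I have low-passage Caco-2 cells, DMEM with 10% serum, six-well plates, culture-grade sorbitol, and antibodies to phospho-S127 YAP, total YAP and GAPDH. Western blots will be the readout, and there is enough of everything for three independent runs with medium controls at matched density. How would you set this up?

The dose translates easily. Complete DMEM is around 330 mOsm/kg, so adding about 0.36 M sorbitol, or 66 mg/mL, brings it near 700. Half an hour should shrink the cells without killing many, and is too short for GAPDH abundance to change much. The medium is somewhat more alkaline than your scenario, but equally so in both arms, so I would leave it.

The handling could mislead you more. Fresh serum can drive YAP dephosphorylation within your thirty minutes, so feeding the treated wells while leaving controls alone would mix two responses. Feeding both would still test sorbitol against a serum pulse that the colon never sees, while an aqueous stock would dilute serum and salts in just one arm.

Matching density also does not make the cells resemble adult mucosa. Subconfluent Caco-2 cells have active YAP, more like a healing wound, whereas healthy surface epithelium is polarised and contact inhibited. Sparse cultures could show a large rise in phosphorylation that an intact lining has little room to make. I am fairly confident that this starting state matters, though less sure which way a mature monolayer will respond.

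Grow the cells for about two weeks past confluence, with the last feed a day before treatment. On the day, pool their spent medium, dissolve sorbitol in half, and equilibrate both halves to 37 °C in the incubator. Return each to three wells for thirty minutes, then aspirate and lyse directly in hot SDS buffer. Do this on three independent occasions and compare phospho-S127 over total YAP within each run, with GAPDH for loading. Report the outcome as S127 phosphorylation in a model of surface epithelium, since under osmotic stress that site alone need not tell you whether YAP has left the nucleus.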